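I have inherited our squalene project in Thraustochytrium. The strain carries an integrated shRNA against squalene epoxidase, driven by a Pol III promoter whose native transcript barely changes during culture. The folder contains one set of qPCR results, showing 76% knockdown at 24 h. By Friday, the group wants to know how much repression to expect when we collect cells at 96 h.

I shouldn't simply carry 76% forward. In the related Schizochytrium, shRNA silencing weakens as a culture ages, even when the promoter's native transcript holds steady. One possible reason is that it has no RNA-dependent RNA polymerase (RdRP) to amplify the signal. Supplying one recovers roughly 20% at 96 h, so in that host I would provisionally subtract 20 points.

That number doesn't transfer to my organism without a time course, but the warning deserves attention. First I'll check the genome and strain records for a native or introduced RdRP. If there is neither, I'll plan for fading.

Then I need RNA from three independent transformants and the parent at 24, 60 and 96 h. At each age, knockdown is one minus the ratio of normalised target mRNA in the transformant to that in the parent. Our passage records can't substitute, since they compare cultures of equal age.

For Friday I'll write: "Knockdown is 76% at 24 h and may well be lower at harvest. The size of any loss still needs measuring."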